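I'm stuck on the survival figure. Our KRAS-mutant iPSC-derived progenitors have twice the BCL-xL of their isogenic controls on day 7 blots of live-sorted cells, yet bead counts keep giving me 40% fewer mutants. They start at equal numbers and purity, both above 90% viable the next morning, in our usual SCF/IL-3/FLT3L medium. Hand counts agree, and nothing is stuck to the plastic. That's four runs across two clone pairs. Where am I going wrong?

Your counts are probably right, and I'd suspect the IL-3. Four runs, two clone pairs and two counting methods make the 40% deficit convincing. KRAS-mutant progenitors can survive and cycle better than controls in SCF plus FLT3L, yet yield fewer cells than controls with IL-3, possibly because extra RAS signalling stresses them. This varies between labs and may not extend beyond G13C, so check it in your lines.

Your mutants may divide less. Oncogenic KRAS can cause arrest or alter myeloid maturation, and your gap amounts to only about three quarters of a doubling over the week. They may also die after your next-morning check. Your blot samples only day 7 survivors, so BCL-xL can be high even while more cells die. A lineage shift could also raise the signal, since erythroid and megakaryocytic cells express plenty.

I'd run one time course with both pairs in SCF plus FLT3L, with and without IL-3, sampling on days 1, 3, 5 and 7. Plate extra wells without IL-3, as yields will be lower. Take bead counts and Annexin V with a viability dye, keeping shrunken cells in the gate, and give sister wells 10 µM EdU for one to two hours. Add CD34, CD14, CD11b, CD41 and CD235a on days 3 and 7.

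If the mutant-to-control ratio falls below one only with IL-3, the deficit depends on it. Less EdU with similar death means slower cycling, and the markers will show whether maturation accompanies it. If they're unchanged, check p21 and p16. More Annexin staining means ongoing loss, and measuring BCL-xL on day 1 will help show whether it was high before any selection. If neither differs, use dye dilution, which picks up small cumulative differences in division.

To test survival directly, wash out the cytokines for 48 to 72 hours, since they may protect the controls enough to hide a mutant advantage. A titration of the BCL-xL inhibitor A-1331852, roughly 1 nM to 1 µM for 24 hours, will show whether the mutants depend on it more.

For now, label the figure as live cell yield in SCF/IL-3/FLT3L and show the blot alongside it. Lower expansion with higher BCL-xL is a result you can report.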